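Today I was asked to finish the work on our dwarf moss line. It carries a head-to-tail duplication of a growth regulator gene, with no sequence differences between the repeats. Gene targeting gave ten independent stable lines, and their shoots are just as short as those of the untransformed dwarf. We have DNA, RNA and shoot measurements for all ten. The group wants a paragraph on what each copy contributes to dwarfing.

Before writing that the copies cover for each other, I need to know which ones we broke. Matching sequences do not guarantee similar recovery, so all ten lines could have spared the copy that stunts the shoots.

Each line gets two PCRs sharing a reverse primer beyond the cassette site. A forward primer in the unique upstream flank reads the first repeat, and one straddling the junction reads the second. The enlarged product locates the cassette, while the other should confirm that the neighbouring repeat survives.

If both mutants turn up, I can compare them directly. If one is absent from n independent lines, the 95% upper limit on its share is 1 − 0.05^(1/n), or 26% for ten. Its real share could be zero, so further screening may never deliver it.

In that event I will check whether transcript far exceeds twice the wild-type level, then compare promoterless, native-promoter and junction-plus-promoter reporters, watching for growth effects. Strong junction activity would make the second repeat a suspect. My paragraph can call a copy dispensable for dwarfing only if we actually disrupted it.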